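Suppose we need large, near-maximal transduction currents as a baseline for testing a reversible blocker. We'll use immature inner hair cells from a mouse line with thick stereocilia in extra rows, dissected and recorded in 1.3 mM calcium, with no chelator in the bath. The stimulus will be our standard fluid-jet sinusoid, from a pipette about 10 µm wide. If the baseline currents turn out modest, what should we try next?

The usual suspect is tip-link loss in low calcium, but your bath solutions give no reason to expect that.

Look instead at how the force gets into an unusually bulky structure. A small output can mean that only part of it is being worked. The instinct is to apply more force, yet that fails if the parts separate before the reluctant ones respond.

Bundles like yours can move poorly in a jet, probably leaving some rows short of stimulation. Turning up the sinusoid can split them and abolish transduction before you've recruited every channel. You might then dismiss the line as a weak transducer, or count mechanical loss as drug block.

Try an excitatory offset next. It can draw out extra current without damage, although the evidence is limited and you'll have to find the gain for yourself. Leave the sinusoid at a safe amplitude and program two identical five-cycle bursts at 50 Hz, separated by a 100 ms step toward the tallest row. Treat these as starting values, and allow several seconds between sweeps. Raise the step from a quarter of peak drive until the second response stops growing, provided the bundle stays cohesive.

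A second-to-first ratio above one, which disappears when you omit the step, suggests that the sinusoid was leaving current untapped. Confirm that a small test stimulus still gives its original response, then keep those settings for baseline, blocker and washout.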